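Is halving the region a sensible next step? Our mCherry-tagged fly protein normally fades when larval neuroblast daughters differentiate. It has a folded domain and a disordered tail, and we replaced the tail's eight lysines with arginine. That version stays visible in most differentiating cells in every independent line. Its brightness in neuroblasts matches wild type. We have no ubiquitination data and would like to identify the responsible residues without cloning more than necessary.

Your eight-site mutant persists, and that makes halving a sound choice. Searching by blocks goes wrong when a heavily substituted protein disappears normally and its region is written off, since some substitutions may have cancelled the protection given by another. In your construct the protection is plainly visible with all eight changes present. You have a positive result to subdivide, so proceed as planned.

1. Starting from wild type, make two constructs with four tail substitutions each, and verify their sequences.
2. Image them beside wild type and the eight-site mutant, using the same promoter and microscope settings. Confirm comparable brightness in neuroblasts, as you did before.
3. For each independent line, record the fraction of cells that remain fluorescent at the same stage of differentiation. Look for agreement across lines, since leftover signal in an occasional line is weak evidence.
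4. If one half persists, divide it into pairs and then singles. If both halves give partial persistence, follow both.
5. If neither half persists, the likely explanation is that lysines in either half can support removal. Try combinations spanning the two halves, keeping the original mutant as your positive control.
6. Once you suspect one residue, compare its single mutant with a construct carrying the other seven substitutions. Persistence of only the single mutant pins the effect on that site.
7. Confirm that the stabilized protein is in its usual compartment. If it binds chromatin, measure recovery after photobleaching to check that tighter binding does not explain its retention.

If one lysine is responsible, three rounds of two constructs should find it, with one more construct for confirmation. You can then report that the residue controls removal. To say that ubiquitin attaches there in these cells, you will need direct biochemical evidence.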